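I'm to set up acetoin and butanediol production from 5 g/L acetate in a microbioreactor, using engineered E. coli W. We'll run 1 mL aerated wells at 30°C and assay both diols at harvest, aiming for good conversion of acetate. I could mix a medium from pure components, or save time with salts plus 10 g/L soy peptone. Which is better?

One option contains an undefined mixture that could stand in for my substrate. Where a need is already met, supplying it again achieves little. I remember that a nitric oxide donor shifts the voltage of isolated snail neurons but barely affects them in intact ganglia, which make their own nitric oxide.

Peptone could be my hidden supply, filling wells with diols that I'd wrongly credit to acetate. Yeast extract can do this while almost nothing comes from acetate. For peptone it's only a suspicion, which acetate-free wells would settle, though no subtraction would raise the conversion.

I'll take the pure components and follow the empirical recipe: buffered minerals, vitamins and about 0.9 g/L aspartate at inoculation only. I'll request the host lacking ldhA and adhE, useful even in aerated culture. Aspartate gives some background too, so my yield will be diols with acetate minus diols without, divided by acetate consumed.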